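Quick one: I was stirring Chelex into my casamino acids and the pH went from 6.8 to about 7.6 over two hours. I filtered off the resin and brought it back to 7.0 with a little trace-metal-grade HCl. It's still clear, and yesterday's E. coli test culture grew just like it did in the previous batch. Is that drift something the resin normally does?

Yes, that's normal for Chelex, particularly the usual sodium form. Its chelating groups are also weak bases, so they take up protons from a near-neutral solution and release sodium, which pushes the pH up. Casamino acids buffer rather weakly around neutrality, so a rise from 6.8 to 7.6 is unremarkable.

Filtering off the resin and then adjusting with trace-metal-grade HCl was the right way to handle it. Two hours at that pH won't have harmed the amino acids, and with a clear solution and a test culture that matches the last batch, you can go ahead and use it.

For future batches, expect a similar rise and keep the resin amount, stirring time and final pH the same. It's worth checking the pH on a small poured-off sample, since electrodes can carry traces of metal back into the stock you've just cleaned.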